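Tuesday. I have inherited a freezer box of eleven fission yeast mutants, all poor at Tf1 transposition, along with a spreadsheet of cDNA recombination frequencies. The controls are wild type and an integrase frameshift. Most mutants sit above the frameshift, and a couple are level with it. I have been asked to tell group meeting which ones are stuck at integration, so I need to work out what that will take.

These colonies appear when Tf1 cDNA recombines, and integrase helps that happen even when it cannot catalyze anything. Perhaps it protects the cDNA, though that is unproven. My mutants all encode intact integrase, so beating a control that lacks it tells me little.

What I need is integrase that is present but dead. I will make several active-site substitutions, check that protein stays normal and integration disappears, and run everything together in liquid cultures, counting recombinants per viable cell. Their average as a fraction of wild type is B. For each host mutant, I will take its own fraction, R, and calculate R/B.

B should be around two-thirds, with the frameshift a little below half. That would leave my two frameshift-level strains about a third short, so I cannot label them integration-specific, although they might have an integration defect as well. The expected B has only a few alleles behind it, so my own replicates must guide a cutoff just beneath it.

I will also blot for Gag and integrase and shelve anything down twofold or more. Whatever survives gets presented as a candidate only.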